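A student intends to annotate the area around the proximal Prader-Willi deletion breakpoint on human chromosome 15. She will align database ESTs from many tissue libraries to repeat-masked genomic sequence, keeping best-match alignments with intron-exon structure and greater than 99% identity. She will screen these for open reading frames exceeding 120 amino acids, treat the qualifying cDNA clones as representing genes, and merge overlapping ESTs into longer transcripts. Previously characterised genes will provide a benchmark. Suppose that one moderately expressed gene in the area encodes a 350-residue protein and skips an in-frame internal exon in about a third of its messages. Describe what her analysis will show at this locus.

Let's start with what reaches the database. A moderately expressed gene, sampled across many libraries, should give us several spliced ESTs. Its coding sequence is about 1,050 bases, and we need only about 360 in one read to pass the filter, so good coding reads qualify, although reads lying mostly in untranslated sequence drop out.

Could we be annotating artifacts of cDNA production? Genomic contamination gives unspliced clones, which we exclude. Template switching can mimic skipping, but it would have to hit exact splice boundaries repeatedly in independent libraries, which is very unlikely.

We should also consider the segmental duplications around this breakpoint. To mislead us, a second copy would have to be almost indistinguishable across a whole read. Best-match alignment above 99% identity separates most copies, and nothing here suggests that this gene has such a twin.

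So we should see one gene with two transcript forms. Roughly two thirds of the ESTs spanning the region will contain the exon, and a third will join its neighbours directly, though small counts will blur that ratio. Given enough overlap, and keeping the incompatible junctions separate when merging, we recover the 350-residue protein and a shorter isoform with the same downstream reading frame.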